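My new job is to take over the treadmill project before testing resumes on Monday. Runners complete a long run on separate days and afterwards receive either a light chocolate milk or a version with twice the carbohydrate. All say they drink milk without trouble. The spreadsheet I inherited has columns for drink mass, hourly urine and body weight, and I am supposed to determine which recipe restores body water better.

These urine figures arise after water has been absorbed and reached the kidneys. Low output could therefore mean good retention or poor absorption. Following a long run, even habitual milk drinkers may malabsorb the richer recipe and lose enough water in stool to reverse the ranking.

So I need stool weights for both recipes. From water consumed, I will deduct urine, sweat, respiratory losses and 75–90% of stool mass, then compare within runners. If the winner changes across that range, I will call it unresolved. Sessions without stool records give only upper bounds.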